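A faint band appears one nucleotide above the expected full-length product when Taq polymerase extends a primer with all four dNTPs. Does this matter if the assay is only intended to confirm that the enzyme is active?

No, it doesn't matter. Taq commonly adds one untemplated nucleotide, usually an A, to the 3′ end of a finished blunt duplex, and it has no proofreading exonuclease to remove it. This is the same activity that TA cloning relies on.

As long as the primer stays unextended without enzyme, you have shown that the Taq is active. If you quantify the gel, count both the full-length and +1 bands as product.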